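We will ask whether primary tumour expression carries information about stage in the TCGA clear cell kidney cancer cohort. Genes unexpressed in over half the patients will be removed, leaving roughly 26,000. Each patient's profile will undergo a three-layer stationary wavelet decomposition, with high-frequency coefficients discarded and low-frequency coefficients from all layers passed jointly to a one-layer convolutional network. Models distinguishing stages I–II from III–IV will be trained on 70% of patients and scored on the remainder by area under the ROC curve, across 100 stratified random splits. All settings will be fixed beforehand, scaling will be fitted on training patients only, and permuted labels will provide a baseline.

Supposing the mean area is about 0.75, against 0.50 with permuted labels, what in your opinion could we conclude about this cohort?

My first hesitation is the wavelet step, because it treats neighbouring genes as related when their order may be arbitrary. Discarding the high-frequency coefficients then amounts to averaging unrelated genes. Could that manufacture an area of 0.75? I don't see how. The transform works within each patient and never sees stage, so it can blur information but cannot create it. The expression filter also ignores stage, and the fixed settings and training-only scaling close the obvious routes for leakage.

Next I wonder about collection site and sequencing batch. If some hospitals contributed more advanced tumours and also handled tissue differently, the network could learn their signatures. Permuting labels across the cohort would not expose that. To explain the whole result, though, sites or batches would have to be strongly segregated by stage and readily recognisable from expression. Some contribution is plausible, but advanced clear cell tumours also tend to differ in grade, proliferation, necrosis and immune content, all of which affect bulk RNA. I find biology the likelier main source, and holding out whole sites would help size the remainder.

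So I would conclude that primary tumour expression carries moderate information about stage in this cohort. A randomly chosen stage III–IV patient would score above a randomly chosen stage I–II patient about three times in four, and the permuted baseline shows that the pipeline does not achieve this with meaningless labels. The 100 splits reuse the same patients, so their spread describes sensitivity to partitioning within this cohort. Whether wavelets improve on a simpler model, or the performance transfers to other patients, would need separate comparisons, but the question you posed would be answered with a yes.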